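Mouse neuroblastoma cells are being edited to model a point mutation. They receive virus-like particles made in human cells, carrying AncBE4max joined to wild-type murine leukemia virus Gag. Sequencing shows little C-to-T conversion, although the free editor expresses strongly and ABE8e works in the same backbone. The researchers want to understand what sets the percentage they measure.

Editor delivered equals particles taken up multiplied by editor per particle. Helper Gag-Pol builds particles regardless of cargo, whereas loading depends on production of the whole fusion. Native Gag codons can therefore depress editing, a shortage that free editor never faces and speedy ABE8e may mask. Translation happens in the producers, so optimize the fusion's Gag codons for human cells, even with mouse recipients, and change nothing else. Cargo may roughly double, with site-dependent editing gains. Compare parallel native and recoded preparations for editor-to-p30 ratio and matched-dose editing before suspecting deamination or repair.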